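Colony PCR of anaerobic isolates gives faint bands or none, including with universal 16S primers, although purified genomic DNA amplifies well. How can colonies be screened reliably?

The usual cause is too much colony material or agar inhibiting the PCR, followed by poor lysis, especially with Gram-positive isolates. Use a diluted lysate as the template.

- Touch a young colony, avoiding the agar, and suspend it in 50 µL of water until barely cloudy. Cells from blood or sulfide-rich media benefit from being pelleted and washed first.
- Heat at 95 °C for 10 minutes, spin, and use 1 µL of supernatant in a 25 µL reaction, both neat and diluted 1:10.
- Run 30 to 35 cycles with an inhibitor-tolerant polymerase and about 0.4 mg/mL BSA. Include a no-template control, since 16S primers readily amplify contaminants.

To identify the problem, spike your working genomic DNA into a failing lysate. If that also fails, you have inhibition and should wash or dilute further. If it amplifies, you need better lysis. Heat cells in 20 µL of 25 mM NaOH at 95 °C for 10 minutes, then neutralise with 20 µL of 40 mM Tris-HCl at about pH 5. For really tough isolates, bead beat with 0.1 mm beads for a minute or two before heating.

Patch each colony onto reduced medium before taking samples out of the chamber, and treat any 16S-negative lysate as a failed test. Persistent failures merit a quick column prep from 1 mL of culture.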